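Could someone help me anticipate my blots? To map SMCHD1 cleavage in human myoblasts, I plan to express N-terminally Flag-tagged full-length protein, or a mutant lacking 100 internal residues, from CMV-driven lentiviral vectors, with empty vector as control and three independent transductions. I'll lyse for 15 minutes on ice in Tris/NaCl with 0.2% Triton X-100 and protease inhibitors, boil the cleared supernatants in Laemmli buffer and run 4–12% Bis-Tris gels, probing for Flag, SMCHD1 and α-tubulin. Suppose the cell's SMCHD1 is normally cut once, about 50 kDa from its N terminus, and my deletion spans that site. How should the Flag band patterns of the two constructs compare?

An anti-Flag blot shows only species that retain the N terminus. Full-length SMCHD1 is about 2,000 residues and runs near 230 kDa, with the tag adding very little. A single cut about 50 kDa from the N terminus therefore gives a Flag-positive piece near 50 kDa and an untagged piece of roughly 180 kDa. Unless cleavage is complete, the intact protein will be visible too.

Removing 100 residues takes off roughly 11 kDa, so the intact mutant should run near 220 kDa, a shift that may be hard to resolve high on a 4–12% gel. Because the deletion removes the cleavage site, you should lose the small fragment altogether. A deletion lying wholly upstream of the site would instead have shortened it to about 40 kDa.

Could the tag or CMV-driven expression create cleavage of its own? To change this comparison, it would have to generate a prominent new cut near the same position but outside the deletion. You are starting from a site that the cell's own protein already uses, a short terminal tag is some 450 residues away from it, and both constructs share the tag and promoter. Cold lysis with inhibitors also limits breakdown after harvest. Overexpression may lower the fraction cleaved or add faint degradation bands, but it is unlikely to obscure the main difference.

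The SMCHD1 antibody will detect endogenous protein in all lanes, including whichever fragment carries its epitope, so that fragment can persist in the mutant samples. Tubulin should be similar throughout, and the empty vector should give no specific Flag bands.

**Expect two Flag bands from the full-length construct, at about 230 and 50 kDa, and one main band from the deletion mutant, at about 220 kDa, with the 50 kDa fragment absent.**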